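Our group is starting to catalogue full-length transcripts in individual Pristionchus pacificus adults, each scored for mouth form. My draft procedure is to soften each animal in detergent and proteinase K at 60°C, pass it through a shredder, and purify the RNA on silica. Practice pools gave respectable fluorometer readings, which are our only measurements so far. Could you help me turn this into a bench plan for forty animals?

Broken RNA registers on a fluorometer much as intact RNA does, so a good yield says little about transcript length. Warming worms in detergent and proteinase K can substantially degrade their RNA, probably because nucleases act during slow lysis. Shredding and purification cannot repair it. Drop the softening step entirely and bead-mill intact animals, which in C. elegans recovers about as much RNA and leaves it essentially intact.

The evidence for integrity is limited and comes from pooled C. elegans, so your species needs its own pilot. Treat these settings as starting points.

1. Load each mill-compatible tube with a 5 mm RNase-free steel bead and 350 µL of RLT with 1% beta-mercaptoethanol, which inactivates nucleases as they are released.
2. Begin with three pools of about 30 washed adults, transferred in minimal liquid.
3. Mill immediately in a TissueLyser at room temperature for 2 minutes at 20–30 Hz. Reverse the rack and repeat.
4. Spin for 3 minutes at full speed and collect the supernatant.
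5. Freeze it at −80°C, or add an equal volume of 70% ethanol and purify by RNeasy, using the smallest permitted elution volume.
6. Measure yield by fluorometry and integrity by capillary electrophoresis. Aim for sharp ribosomal peaks and an RNA Quality Number of at least 8. If carcasses remain or yield is low, mill longer or try smaller beads. If integrity is poor, cut delays and warming.
7. Apply the settled conditions to your scored animals, one per tube, confirming each transfer. Run a control pool beside them.
8. Inspect every animal's cDNA size distribution and gene-body coverage. Short cDNA and 3′ bias in oligo(dT)-primed libraries could pass for differences between mouth forms.

Tell your sequencing facility beforehand that one animal gives too little RNA for dependable routine quality checks.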